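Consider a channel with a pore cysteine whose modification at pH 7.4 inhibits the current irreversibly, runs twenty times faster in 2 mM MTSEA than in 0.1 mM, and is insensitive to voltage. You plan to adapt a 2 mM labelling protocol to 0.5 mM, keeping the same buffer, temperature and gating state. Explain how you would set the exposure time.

A good answer first asks whether the starting dose lies on a plateau, where large changes in input scarcely register. That is probably why a weakened bacterium can seem as lethal to insects as its parent. Millimolar MTSEA can also approach a plateau, apparently imposed by slow exposure of the cysteine, so that dilution slows modification less than expected.

This requires a concentration-independent step to occupy an appreciable share of the reaction time. Here, however, twentyfold more reagent gives a twentyfold faster reaction, so that share is negligible throughout a range that includes 0.5 mM. Ordinary bimolecular scaling applies. With one quarter of the concentration, expose the channels for four times as long.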